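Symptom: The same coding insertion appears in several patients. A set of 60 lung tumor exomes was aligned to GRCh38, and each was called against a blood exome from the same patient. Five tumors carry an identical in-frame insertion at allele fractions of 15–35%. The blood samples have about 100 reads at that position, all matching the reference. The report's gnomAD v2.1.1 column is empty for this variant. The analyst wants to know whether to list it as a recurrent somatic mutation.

The usual approach is to check the read evidence and report a passing call as somatic. That reasoning fails when a tumor is analyzed alone and a population database is the only means of excluding inherited variants. Older releases can lack very common alleles, so an ordinary polymorphism may survive and look like a hotspot. Such projects need current exome, genome and local databases together, with empty entries treated as unknown.

Here, each patient's own blood was sequenced deeply at the site and shows no insertion. An inherited heterozygous allele would appear in roughly half of those reads, or somewhat fewer for an insertion that aligns poorly. Inheritance has therefore been tested directly, and the conclusion does not depend on the gnomAD column. Continue with the standard paired review.

1. Confirm from the routine genotype concordance report that each tumor and its blood sample belong to the same person.
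2. Check that all five calls pass the caller's filters, including those for mapping quality and strand bias.
3. View the tumor and blood alignments together. Look for support from independent tumor fragments, and make sure the blood has no clipped reads containing the insertion.
4. Apply the normal artifact checks, including the laboratory's panel of normals and inspection for nearby repeats.
5. Normalize the insertion and annotate it on one transcript, so that all five cases have the same description.
6. If these checks pass, report it as a recurrent somatic insertion in five of 60 tumors, giving depths and allele fractions for both tissues. Confirm it with a second assay if that is your usual policy for indels.

There is no need to compare database releases or add population panels before reporting this call. Whether the insertion drives tumor growth is a separate question that requires functional evidence.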